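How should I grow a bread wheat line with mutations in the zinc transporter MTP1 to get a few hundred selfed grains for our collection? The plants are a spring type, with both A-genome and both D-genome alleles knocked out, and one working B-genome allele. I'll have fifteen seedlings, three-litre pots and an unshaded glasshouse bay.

Best answer: With a zinc-handling mutant, ask what the medium provides unbidden, because an unsupplemented system may already have had plenty. Some rhinoceros stem cells make germ-cell precursors best without a second helping of growth factor, possibly because the first culture stage gave them enough.

For compost's zinc to wipe out your harvest, however, the plants must have lost their ability to hold it back in the stem nodes. Wheat with no MTP1 has, and can be sterile in both sexes unless grown with washed roots in sand and perlite on about 0.005 µM zinc.

Yours keep a functional allele, and such plants remain fertile in compost. Pot them into your ordinary mix, water and feed as usual, bag the ears before flowering and harvest when dry. Label the packet as segregating.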